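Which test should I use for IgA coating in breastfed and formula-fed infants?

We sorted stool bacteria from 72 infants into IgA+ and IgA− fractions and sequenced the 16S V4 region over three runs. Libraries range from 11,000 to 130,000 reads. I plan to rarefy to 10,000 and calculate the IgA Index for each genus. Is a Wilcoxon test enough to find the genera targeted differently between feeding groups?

Use a regression, because you need a covariate: the difference in raw depth between each infant's two libraries. It can influence the index even after rarefying, so a Wilcoxon test could mistake it for a feeding effect. One possible reason is that denoising removes more rare variants from the shallower library, and subsampling cannot bring them back. The mechanism, direction and usual size are unsettled, so measure the effect in your own data.

1. Go back to the unrarefied counts and record rel_depth = log2(IgA+ reads / IgA− reads) for every infant. Plot it by feeding group and run. If the groups hardly overlap, no regression can separate feeding from depth, and you must resequence to comparable depths or report the comparison as confounded.

2. Rarefy, add a pseudocount to the relative abundances pos and neg, and calculate index = −(log pos − log neg) / (log pos + log neg). Drop genera missing from at least 75% of samples in any run.

3. Test rel_depth and run by PERMANOVA on Euclidean distances between index profiles. Then test feeding after both, permuting within runs.

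4. For each genus, fit index ~ feeding + rel_depth + run + age + sex, and control the false discovery rate.

5. Bootstrap the hits, since the index is far from normal, and confirm that they point the same way in all three runs.

6. Plot each hit against rel_depth within feeding groups. Distrust any that disappear on adjustment, among infants with similar imbalance, or with zeros excluded. The index also depends on abundance, so repeat with log2(pos/neg) and a half-read pseudocount, which is 0.00005 at your depth.

Present the feeding effects with and without rel_depth. Real coating differences could themselves produce unequal libraries, so also compare rel_depth with your sorted cell counts and IgA+ percentages.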